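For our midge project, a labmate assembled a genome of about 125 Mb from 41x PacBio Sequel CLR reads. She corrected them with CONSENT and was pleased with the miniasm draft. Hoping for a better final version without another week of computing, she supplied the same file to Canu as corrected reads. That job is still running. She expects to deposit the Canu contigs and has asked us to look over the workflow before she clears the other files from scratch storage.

She should keep the files and relaunch Canu on the raw subreads. Corrected reads are not interchangeable between assemblers, so her good miniasm draft offers no assurance about the current job. With CONSENT standing in for Canu's correction, a genome like this can end up with an NGA50 of only tens of kilobases and about two-thirds of its proper length. If that happens, returning to raw reads comes before any parameter changes.

The miniasm draft needs a comparison of its own, because correction helps some datasets and fragments others. She should run miniasm on the raw subreads and polish the result to remove the read errors it retains.

For each candidate, she should tabulate total length and length in contigs above 50 kb against 125 Mb, together with base accuracy. A close reference would let her add NGA50 and misassemblies. She should deposit whichever performs best, which may be a miniasm assembly. This warning rests on sparse real data, and small or simulated genomes can mislead, so the midge reads must settle the choice.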